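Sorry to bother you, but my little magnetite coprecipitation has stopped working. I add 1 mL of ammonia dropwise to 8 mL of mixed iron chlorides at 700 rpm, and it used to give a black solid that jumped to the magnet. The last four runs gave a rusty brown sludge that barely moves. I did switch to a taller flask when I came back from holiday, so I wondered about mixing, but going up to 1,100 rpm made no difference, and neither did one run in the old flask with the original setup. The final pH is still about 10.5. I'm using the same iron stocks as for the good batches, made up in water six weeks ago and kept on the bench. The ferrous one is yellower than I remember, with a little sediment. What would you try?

Make a fresh ferrous chloride solution. The yellowing and sediment strongly suggest that six weeks in air have oxidised much of the Fe(II), so you are precipitating weakly magnetic ferric oxyhydroxides. Your checks have already made mixing and pH unlikely.

1. Bubble nitrogen through the water for 20 to 30 minutes, or boil it and cool it covered.
2. Dissolve the ferrous chloride just before use. The tetrahydrate crystals should be pale green, so find another bottle if they are yellow or brown.
3. Mix Fe(III) and Fe(II) at a 2:1 molar ratio and add the ammonia promptly at your original 700 rpm, under nitrogen if available.

Keep the old ferric stock for this run, so that a black solid that jumps to the magnet confirms the diagnosis. If it is still brown, remake the ferric stock too, since it slowly hydrolyses in plain water. If it starts black and then browns, exclude air more carefully and try a ratio of about 1.8:1 to allow for oxidation.

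In future, make the ferrous solution on the day. Preparing it in about 0.1 M HCl and capping it tightly helps if it must last a few days, but check that the ammonia still takes the mixture to pH 10 or above.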